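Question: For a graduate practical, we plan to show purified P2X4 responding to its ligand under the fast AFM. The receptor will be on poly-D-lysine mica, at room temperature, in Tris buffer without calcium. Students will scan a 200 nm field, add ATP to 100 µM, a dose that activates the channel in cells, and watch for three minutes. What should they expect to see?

Best answer: You are borrowing a dose from a protein in its natural setting and applying it to one fastened to a solid. Sensitivity and speed needn't survive that transfer. Tight adsorption can leave moving parts less free, and the surface may compete for the ligand.

One or both of these probably happens between P2X4, ATP and the positive polylysine layer. Your students should expect steady particles with no clear change. On that surface even 1 mM ATP takes at least several minutes, with distinct lobes at around a quarter of an hour. They might leave believing that activation involves no visible movement.

To show the response, give up the coating and some of the steadiness. Soak freshly cleaved mica in 1 M KCl with 10 mM Tris-HCl, pH 8.0, for half an hour, rinse into calcium-free saline at pH 7.4, and allow another half hour for adsorption. Rinse gently, add 200 µM caged ATP, and uncage during scanning. Roughly two-thirds of the receptors should respond, within seconds. Warn the class that particles will slide about, and have them locate, align and average about ten from each frame to bring out the lobes.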